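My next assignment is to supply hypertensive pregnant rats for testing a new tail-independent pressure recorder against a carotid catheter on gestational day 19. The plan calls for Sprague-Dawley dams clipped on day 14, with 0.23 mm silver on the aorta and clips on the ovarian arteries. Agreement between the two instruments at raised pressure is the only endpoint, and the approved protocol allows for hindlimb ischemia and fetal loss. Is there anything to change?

I should first recall when this clip misleads people. In anesthetized day-14 dams prepared this way, it reduces downstream aortic flow by about 85% within minutes, far beyond the 35–40% usually attached to the model. That matters when someone treats the restriction as moderate or assumes that only the uterus is affected.

Does anything in my job rest on either belief? The sole endpoint is whether two instruments agree at high pressure. No flow percentage enters the analysis, and the protocol already accepts the cost to the legs and litter. The customary clip raises pressure whatever accounts for its initial effect on flow, so it supplies what I need.

I therefore have no reason to calibrate a wider gap, which might even lose the hypertension. Restricting just the uterine and ovarian arteries would be the choice if I needed to spare the hindquarters, but that is not a requirement here.

My steps are these:

1. I will confirm the timed pregnancies and check that the aortic clips measure 0.23 mm.
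2. On day 14, under our approved anesthesia and analgesia, I will clip the abdominal aorta below the renal arteries and above the bifurcation, then place the ovarian clips as usual.
3. I will inspect hindlimb movement during recovery and daily afterward. Surgeons occasionally see paraplegia with this operation, and I will apply our humane endpoints if it appears.
4. I will expect litters to shrink by more than half and will record viable fetuses at the end.
5. On day 19, I will take simultaneous readings from the recorder and the carotid catheter and analyze their paired differences.
6. In the methods, I will give the gap and call the initial restriction severe.

The plan suits its purpose, so I am scheduling the surgery with the standard clips.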